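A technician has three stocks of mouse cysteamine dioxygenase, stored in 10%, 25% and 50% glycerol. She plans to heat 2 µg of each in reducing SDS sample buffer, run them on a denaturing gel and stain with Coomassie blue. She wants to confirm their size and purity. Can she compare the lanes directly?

Load equal protein masses beside a ladder, as planned. The reasoning follows from how a band forms. Heat and SDS unfold the protein, the gel separates chains by size, and the stain reflects how much protein is present. Unequal glycerol matters when comparing this enzyme's cysteamine turnover or ferrous binding spectra, since concentrated glycerol increases both activity and complex formation. Neither binding nor turnover contributes to a band on this gel. She should leave the stocks as they are, read size from the ladder and judge purity from any extra bands.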